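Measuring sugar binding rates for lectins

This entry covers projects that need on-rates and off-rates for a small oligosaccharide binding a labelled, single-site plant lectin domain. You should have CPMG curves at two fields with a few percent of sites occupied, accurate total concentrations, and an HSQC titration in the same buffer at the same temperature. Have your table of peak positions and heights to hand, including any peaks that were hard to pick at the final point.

The customary fit floats occupancy and gives both states one R2, but a complex that exchanges between conformations can relax much faster than free protein. The fit then lowers occupancy and can overstate Kd about tenfold while returning correct shifts. The evidence is narrow and comes from peptide binding, so check each lectin.

1. Look for peaks that stay weak near saturation, beyond residual free-bound broadening, because they suggest hidden exchange.

2. Obtain Kd from fast-exchanging titration peaks or lineshapes, so that it is independent of the dispersion.

3. Fix pB = [S − √(S² − 4PL)]/(2P), where P is total sites, L is total sugar and S = P + L + Kd. This stops relaxation from distorting occupancy.

4. Fit the Bloch-McConnell equations with shared kex and separate free and bound R2 per residue and field, so that the extra relaxation has somewhere to go.

5. Calculate koff = (1 − pB)kex and kon = koff/Kd. Refit across Kd and concentration uncertainties, since both affect pB.

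6. Report the customary fit alongside. Sharp bound peaks and agreement between its Kd and the titration justify equal R2.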